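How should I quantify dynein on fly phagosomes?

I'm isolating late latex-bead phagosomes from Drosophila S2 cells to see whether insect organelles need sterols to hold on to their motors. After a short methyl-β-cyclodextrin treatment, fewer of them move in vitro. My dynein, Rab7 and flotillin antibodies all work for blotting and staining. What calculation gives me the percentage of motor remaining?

Most people would start by dividing dynein by Rab7 or flotillin. Relative to control, however, that gives the fraction of dynein kept divided by the fraction of marker kept. On late macrophage phagosomes, brief cholesterol extraction can take away about half of both markers while dynein stays on and declusters. The calculation then says 200% when the answer is 100%, even as transport declines.

Reports from different labs are mixed, and fly membranes may behave differently, so measure retention yourself.

Make an OD600 standard curve with your beads and use it to load the same number of phagosomes per lane. Run several doses, keep bands in the linear range, and confirm sterol removal with filipin. For each protein, calculate:

Percent remaining = 100 × treated band / control band.

Next, trace dynein fluorescence around at least 20 phagosomes per condition with the labels hidden. Average intensity should confirm your percentage. If it stays level while the standard deviation around the ring falls, your motors have probably redistributed without detaching.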